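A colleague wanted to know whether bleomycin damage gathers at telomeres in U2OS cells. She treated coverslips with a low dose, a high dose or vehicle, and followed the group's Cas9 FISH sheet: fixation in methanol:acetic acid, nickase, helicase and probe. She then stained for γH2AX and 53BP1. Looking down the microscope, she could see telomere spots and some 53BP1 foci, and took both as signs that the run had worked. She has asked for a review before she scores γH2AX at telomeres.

The usual approach is to fix for FISH and add antibodies afterward, and its flaw is that this fixative extracts histones, γH2AX included. Her high dose may retain only about a third of its foci, and her low dose almost none. Telomere spots say nothing about protein retention, and 53BP1 can remain faintly visible when γH2AX has gone. These coverslips cannot answer her question.

She should repeat the experiment with both antibody layers in place before any acid is added. Staining that is already complete survives the fixative, with focus numbers largely unchanged.

On the first day, she should fix fresh cells in prechilled 100% methanol for 5 minutes at −20°C, wash in PBS, block in 1% BSA and leave the primaries on overnight at 4°C. On the second, she should add Alexa Fluor 488 and 555 secondaries for an hour at room temperature. Only then comes fresh, cold 1:1 methanol:acetic acid, for 20 minutes at −20°C, followed by three PBS washes. Nickase binding, helicase unwinding and hybridization follow at 37°C. She need not secure the antibodies with formaldehyde, which would probably impede Cas9.

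Support for this order is thin, and not every lab finds the same, so she should validate both antibodies. A two-hour series of 0, 1, 10 and 100 μM etoposide will serve, split among methanol only, acid then antibodies, and antibodies then acid. The third arm should track the first, with the lowest dose being most revealing. An H2B stain should mirror the DNA rather than form a diffuse rim. She should also recount once FISH is finished.

For scoring, about 50 cells per condition per replicate is a reasonable start, revised once she knows the variance. Contrast and measured γH2AX–53BP1 overlap may decrease, so thresholds must come from fully processed coverslips, and all doses must share one protocol.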